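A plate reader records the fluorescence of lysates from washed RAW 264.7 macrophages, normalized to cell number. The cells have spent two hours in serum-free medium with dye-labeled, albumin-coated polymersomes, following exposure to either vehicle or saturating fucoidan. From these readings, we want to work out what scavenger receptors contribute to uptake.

Reporting the fractional drop in signal as the receptor's share could understate it, even to zero, because fucoidan can also stimulate polymersome uptake.

To see this, let U be background-subtracted uptake with vehicle. Suppose fucoidan blocks a fraction f and multiplies the remainder by E. Treated wells then read U × (1 − f) × E, giving a treated-to-vehicle ratio of:

R(coated) = (1 − f) × E.

One ratio cannot fix two unknowns. Algebraically, blocking half and doubling the remainder looks exactly like doing nothing.

Bare particles have no protein to be recognized, so, provided they do not bind the receptor directly:

R(bare) = E, and R(coated)/R(bare) = 1 − f.

Each surface therefore needs bare and coated wells, each with and without fucoidan, plus matching cell-only blanks. Keep serum out, form both ratios within each biological replicate, and test their difference as an interaction on log signal.

The derivation assumes that both particles share one E, which is unverified. Treat the quotient as a summary, and confirm receptor involvement by knockdown. Evidence for the stimulation is narrow, so measure E in every new system.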